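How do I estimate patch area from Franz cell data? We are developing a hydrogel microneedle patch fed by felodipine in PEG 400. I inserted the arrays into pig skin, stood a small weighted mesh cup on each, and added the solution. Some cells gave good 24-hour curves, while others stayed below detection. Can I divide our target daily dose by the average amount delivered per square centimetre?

Hold off, because that average could make your patch much too large. A loose cup can let needles escape before skin moisture swells them, and they scarcely swell in PEG 400. Your blanks may therefore reflect the fixture. If half the cells failed this way, you would double the estimated area.

Repeat the measurement with the arrays secured. Mount skin under a 0.5 mm steel spacer, which provides swelling room, and insert the array inside it for 30 seconds against dental wax. Bridge the spacer with a rigid open grid and clamp it between donor and receiver. Then add roughly 1 mL of solution and seal. Sample from 15 minutes under sink conditions, alongside cells lacking needles.

At the end, look for swollen, embedded needles and a full methylene blue hole pattern. Report retention failures separately, based on that inspection. Experience with this fixture is limited, so pilot the gap with your arrays.

Then divide the target daily dose by 24-hour delivery per square centimetre of retained array, treating the answer as a rough in vitro estimate.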